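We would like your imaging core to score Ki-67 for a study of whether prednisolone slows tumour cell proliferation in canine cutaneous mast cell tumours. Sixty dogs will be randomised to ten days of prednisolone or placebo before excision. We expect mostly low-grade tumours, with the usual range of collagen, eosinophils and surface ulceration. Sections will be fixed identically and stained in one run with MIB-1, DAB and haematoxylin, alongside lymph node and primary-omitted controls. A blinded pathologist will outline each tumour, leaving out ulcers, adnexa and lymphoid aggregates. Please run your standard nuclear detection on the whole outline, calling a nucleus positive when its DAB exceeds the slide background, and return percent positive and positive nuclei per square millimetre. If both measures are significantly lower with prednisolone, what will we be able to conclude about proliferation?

Prednisolone acts on much more than the neoplastic mast cells, and my standard detection will count every nucleus inside the outline. Randomisation, identical fixation and a single staining run leave me little concern about case selection or batch effects, and the blinded exclusions deal with ulcers, adnexa and lymphoid aggregates. They do not remove the cells scattered through the tumour itself.

Eosinophils concern me most, because I expect ten days of steroid to deplete them. If they were simply negative nuclei, losing them would raise percent positive and work against your hypothesis. But their granules contain a peroxidase that can survive fixation and routine blocking, and it deposits DAB without any antibody. In such a small cell, brown granules readily overlap the nucleus, and a threshold just above slide background could call it positive. Low-grade tumours have few truly positive cells, so even a modest number of these errors could inflate both measures in the placebo arm. A primary-omitted control would reveal this only if it contained plenty of eosinophils, which lymph node may not.

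I would have a concern even with perfect blocking. Scattered dividing lymphocytes and stromal cells are truly Ki-67 positive, and steroid may suppress them too. If it also kills mast cells and leaves collagen and fibroblasts behind, positives would fall both per square millimetre and per nucleus, even if the surviving tumour cells cycled as before. The two measures share a numerator, so their agreement gives me little extra reassurance.

From that result, then, you could conclude that prednisolone lowers the frequency of DAB-positive nuclei in the outlined tissue. Slower tumour cell proliferation would be plausible, but I am confident this scoring could not establish it, although I cannot predict how large the distortion would be.

I would instead pair Ki-67 with KIT in a contrasting colour and make the primary outcome the percentage of identified mast cells with a positive nucleus. Before the main run, I would check primary-omitted sections of eosinophil-rich tumour for residual DAB, and have the pathologist confirm that weakly KIT-stained mast cells are recognised in both arms. A fall in that measure would support a smaller cycling fraction of tumour cells.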